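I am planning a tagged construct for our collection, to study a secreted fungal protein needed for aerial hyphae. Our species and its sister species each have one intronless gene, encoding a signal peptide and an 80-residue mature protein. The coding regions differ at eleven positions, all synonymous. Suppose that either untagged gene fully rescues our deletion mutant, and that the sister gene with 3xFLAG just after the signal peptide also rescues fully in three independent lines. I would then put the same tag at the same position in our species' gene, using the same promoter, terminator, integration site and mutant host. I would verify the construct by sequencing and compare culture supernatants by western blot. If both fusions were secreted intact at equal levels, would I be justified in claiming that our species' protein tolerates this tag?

Because all eleven differences are synonymous, your two genes encode exactly the same polypeptide, signal peptide included. Putting the same tag at the same position gives you identical fusions as well. A highly charged 3xFLAG tag is a substantial addition to an 80-residue protein, and could well have disturbed signal cleavage, folding or assembly at the hyphal surface. But the sister construct has already put that very sequence through those steps in your own mutant, and three independent lines make a lucky suppressor implausible.

Any difference would therefore have to arise from the DNA or RNA. Synonymous changes can alter transcript stability or translation rate, or occasionally create a splice site. Yet both untagged genes rescue fully, so each set of codons works in this host. The promoter, terminator and integration site are matched, and equal amounts of intact secreted fusion would exclude any important problem created where the tag meets your coding sequence. Codon choice can sometimes affect folding, which a western would miss, but here that effect would have to appear only with the tag and leave secretion untouched. For so small a protein, that is remote.

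Could the sister fusion be rescuing through a little protein that has lost its tag? An anti-FLAG blot would not show the untagged product, so this cannot be excluded absolutely. However, the tag lies downstream of the signal cleavage site, you recover intact fusion, and nothing you describe suggests further processing. That is the ordinary residual uncertainty of a complementation test, and repeating the test with synonymous codons would not reduce it.

So yes, with the sequence verified and the blots as you describe, I would be very comfortable claiming that your species' protein tolerates this tag for its role in forming aerial hyphae. State that rescue was demonstrated with the sister coding sequence, which encodes an identical fusion, and add the construct to your collection. You do not need another rescue series to support that claim.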